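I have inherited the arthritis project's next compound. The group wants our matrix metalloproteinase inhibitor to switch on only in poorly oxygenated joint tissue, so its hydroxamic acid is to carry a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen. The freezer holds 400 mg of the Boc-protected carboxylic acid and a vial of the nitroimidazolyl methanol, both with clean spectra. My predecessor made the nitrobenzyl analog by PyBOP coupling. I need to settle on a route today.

Copying that coupling would require the nitroimidazolylmethyl hydroxylamine, which is unstable, and I cannot count on chilling to save it. I will make the Boc-protected hydroxamic acid first, using carbonyldiimidazole and hydroxylamine hydrochloride, and turn the alcohol into its chloride, a potent alkylator. Then I will deprotonate the hydroxamic acid with sodium hydride in dry DMF (−5 °C, 20 minutes), add the chloride and allow 18 hours at room temperature. O-alkylation should give about 70–85%, though my scaffold needs a pilot. This mixture can run away, so it stays small and unheated.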